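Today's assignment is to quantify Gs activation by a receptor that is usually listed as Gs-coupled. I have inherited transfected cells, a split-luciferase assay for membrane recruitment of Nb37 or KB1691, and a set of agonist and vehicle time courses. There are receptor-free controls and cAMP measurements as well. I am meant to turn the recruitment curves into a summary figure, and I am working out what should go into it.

Labeling the whole response "Gs" could exaggerate it. If this receptor also engages Gq/11, either sensor can register that, and none of my existing controls would tell me.

I should first expose cells to the Gq/11 inhibitor YM-254890, at 1 µM for 30 minutes, and leave it there for the entire recording. Matched DMSO cells will run alongside. After baseline normalization, agonist minus vehicle in the inhibited cells gives my Gs curve. I can omit the drug only where treated and untreated curves agree for that receptor and compartment.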